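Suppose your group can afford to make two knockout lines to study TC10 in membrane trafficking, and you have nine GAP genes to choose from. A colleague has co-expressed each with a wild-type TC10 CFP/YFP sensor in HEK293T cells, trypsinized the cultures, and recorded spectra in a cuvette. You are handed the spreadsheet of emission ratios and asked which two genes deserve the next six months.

Before you rank anything, ask whether those ratios had room to fall. Overexpressed TC10 sensor is almost fully on in attached HEK293T cells, and trypsinizing them is enough to send it to baseline. Strong GAPs then resemble irrelevant ones, and you could be picking your knockouts from noise. Those suspensions suit a search for GEFs. For your decision, repeat the measurement with the cells still attached.

Seed a coated, clear-bottomed plate. Beside the candidates, put sensor alone, active and inactive mutant sensors, p50RhoGAP as a known GAP, Rap1GAP1 as an unrelated one, and cells with no sensor. About 48 hours after transfection, rinse gently, fix in place with 3.7% formaldehyde for 15 minutes, and wash with PBS. Keep some live attached controls to verify that fixation preserves the range.

Read from below, under PBS, at several spots per well. Excite near 433 nm and collect from 450 to 600 nm. If the plate background is too high, use widefield ratio imaging. Subtract the blank, then divide emission at 527 nm by emission at 475 nm to get R.

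Now comes the check that matters most. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive), with identically prepared mutants. You want a value near one. If it is near zero, or p50RhoGAP does nothing, you cannot cross any gene off.

Then compare each candidate with sensor alone over at least three independent transfections. Try both full-length proteins and catalytic domains where you can, since they may disagree, and choose your knockouts from those that reliably lower R.

Remember that a hit shows what an overexpressed protein can do, without proving direct action. Also, the drop is established only for this sensor and cell line, and it could reflect lost adhesion or something else trypsin does. In another system, first compare attached and detached cells alongside the mutants.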